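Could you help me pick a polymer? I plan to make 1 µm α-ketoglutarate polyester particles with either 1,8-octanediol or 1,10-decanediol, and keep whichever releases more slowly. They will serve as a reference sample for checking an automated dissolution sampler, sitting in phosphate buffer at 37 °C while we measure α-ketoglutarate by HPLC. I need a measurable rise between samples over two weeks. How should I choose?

Choose from the release curves, as you intended. The diol needs biological screening when these particles are meant for cells, because decanediol particles can lower alkaline phosphatase in mouse pre-osteoblasts while octanediol particles raise it. Yours will only meet buffer and an instrument, so there is no cell response to reverse.

Incubate equal masses of size-matched particles in replicate, sample by hand across the two weeks, and plot cumulative release, correcting for the volume withdrawn. Take the slower formulation, provided that each interval gives a rise your HPLC can reliably measure.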